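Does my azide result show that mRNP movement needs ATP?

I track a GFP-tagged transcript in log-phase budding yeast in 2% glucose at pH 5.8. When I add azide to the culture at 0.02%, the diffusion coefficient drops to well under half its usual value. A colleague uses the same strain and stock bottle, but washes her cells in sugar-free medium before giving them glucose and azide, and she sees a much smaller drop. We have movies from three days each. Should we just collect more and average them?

Best answer: Keep them separate, because you are applying different treatments. Washing first tends to cut azide's effect roughly in half. Her cells should have about a third of their normal ATP, much like starved cells, and still slow only modestly. Yours probably acidify more, and strong acidification can shrink cells and slow particles with little ATP loss. Your result alone therefore cannot show that ATP drives the motion.

Here is how to settle it, starting from one culture.

1. Run both versions on the same day. Dose yours as usual. For hers, do about five sugar-free washes with spins of one to two minutes, then resuspend in 2% glucose plus 0.02% azide. Wait 30 minutes for both. Hers is the version to use if you want to mimic the ATP drop of starvation.
2. Bring along untreated, glucose-starved and washed-then-refed samples, all at pH 5.8.
3. Check every sample for ATP (luciferase), cytosolic pH (calibrated pHluorin) and cell volume. These tell you what the cells experienced, which the dose cannot.
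4. Take a frame every 0.5 seconds for a minute. Fit the first ten lags of the ensemble mean square displacement, call the slope K, and quote slowing as 1 − K(treated)/K(untreated).
5. Mimic the acidification with potassium sorbate, adjusting it until cytosolic pH matches your readings. In pH 5.0 medium, 2 mM gives around 6.4 and 8 mM around 5.9.
6. Mimic the shrinkage with 0.4–0.8 M NaCl, which leaves ATP and pH almost unchanged. If either mimic gives the same slowing, you can explain it without ATP depletion.

Afterwards, agree on one way of delivering azide and state it in your methods. Trust the direction of this effect more than its size, since mRNPs differ in their sensitivity to acid. The pH explanation rests on correlation, and it is not known why washing protects the cells.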